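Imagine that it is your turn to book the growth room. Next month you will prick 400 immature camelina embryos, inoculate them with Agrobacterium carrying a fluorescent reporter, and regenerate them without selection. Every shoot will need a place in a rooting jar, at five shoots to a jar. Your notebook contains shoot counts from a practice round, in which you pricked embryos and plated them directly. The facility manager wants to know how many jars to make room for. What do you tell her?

Many of you would take the practice yield and knock something off for infection. Suppose you start from one shoot per embryo and halve it. You book space for 40 jars, and you may end up needing over 200.

Why? In these embryos, inoculation on top of pricking can more than double shoot formation. Inoculation without the wound does essentially nothing, so you only see the effect when you do both. Your practice round was no best case.

The number you need comes from at least three dishes of 20 embryos that you prick, really inoculate, and grow with Timentin but no hygromycin. Divide shoots by starting embryos, multiply by 400, and divide by five. Until you have that count, allow about three shoots per embryo. That makes 1,200 shoots, so tell her 240 jars.

Call the booking provisional, because the evidence is thin and your line may differ. Count again during elongation, before you pour any rooting medium. And if you later add selection, this allowance no longer applies.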